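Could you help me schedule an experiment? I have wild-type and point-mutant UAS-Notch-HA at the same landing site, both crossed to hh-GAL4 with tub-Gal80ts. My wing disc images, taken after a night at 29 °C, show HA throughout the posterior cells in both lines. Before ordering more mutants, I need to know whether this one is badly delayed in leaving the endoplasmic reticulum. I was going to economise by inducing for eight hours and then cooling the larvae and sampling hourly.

Induce for just two hours. After eight, the oldest protein will have moved on, blurring any delay. Two hours can already label single, well-separated posterior cells, with Notch still in perinuclear endoplasmic reticulum puncta, which gives you a common starting point. Fix some larvae immediately, return the rest to 18 °C, and sample after one, two and four hours. Search full-height stacks at high magnification, using Calnexin and Golgin84 to see whether the mutant stays behind. Evidence for this timing is limited, so pilot the wild type first. Only gross delays will show.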